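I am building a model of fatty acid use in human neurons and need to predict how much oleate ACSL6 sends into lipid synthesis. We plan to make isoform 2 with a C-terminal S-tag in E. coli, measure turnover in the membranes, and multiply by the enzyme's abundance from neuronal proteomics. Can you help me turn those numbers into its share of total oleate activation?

Settle the construct first, because your predicted ACSL6 flux scales directly with its turnover. At 5 μM oleate, isoform 2 in E. coli membranes works about ten times more slowly with that tag than with N-terminal hexahistidine. Your model could therefore dismiss an important enzyme. Findings vary among laboratories, and the blame may lie with this specific tag or with its placement, so make your own comparison.

1. Make full-length, N-terminally His-tagged ACSL6 with no added C-terminal residues your default.
2. Express it, the S-tagged version and an untagged reference separately from the same vector.
3. Assay three independent membrane preparations at 5 μM and saturating oleate. Subtract empty-vector rates and normalise with a single anti-ACSL antibody.
4. Confirm that the reference is clearly active, then collect full curves from a construct that matches it, or from the reference itself.

Do not scale up S-tag values by ten, since it is unresolved whether Km, Vmax or both shift. Calculate flux as abundance × kcat × [oleate]/(Km + [oleate]) using the verified constants, and divide by total activation to estimate the share.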